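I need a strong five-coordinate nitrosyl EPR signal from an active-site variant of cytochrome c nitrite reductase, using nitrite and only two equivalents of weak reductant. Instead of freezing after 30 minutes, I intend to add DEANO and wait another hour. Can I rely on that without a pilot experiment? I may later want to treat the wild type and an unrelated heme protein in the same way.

Yes, for a variant like yours, use it as the default. In at least one active-site variant, the treatment gives two to three times the signal of a sample frozen at 30 minutes without donor, and occupancy ends up about full. Some other variants give similar spectra when prepared this way. The shorter preparation yields a usable spectrum but gives up half the intensity or more.

1. Under anaerobic conditions at pH 7, mix 60 µM enzyme with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate.
2. After 30 minutes, add 30 equivalents of DEANO, which is 1.8 mM.
3. Wait the full 60 minutes and freeze. The nitrosyl forms slowly, and the wait itself may supply some of the gain.
4. To estimate occupancy, doubly integrate a nonsaturated 100 K spectrum and compare it with 100 and 200 µM Cu-EDTA.

How the donor helps is unsettled, but you do not need a mechanism to use it.

My yes does not extend to your later samples. The wild type makes a six-coordinate nitrosyl within a minute with weak reductant and no donor, and no benefit has been established for it or for other heme proteins. For each, fill two capped anaerobic 1 mm cuvettes with 10 µM protein, 2 mM nitrite and 20 µM reduced dye. At 30 minutes, give one 300 µM DEANO and the other the same volume of its solvent. Scan for an hour, correcting for dye and nitrite. In the reductase, follow 375–380 nm for five-coordinate nitrosyl and about 423 nm for six-coordinate. Use the other protein's own bands. If the donor clearly wins, adopt it and freeze at the plateau. Otherwise, leave it out and adjust the time or amount of weak reductant.

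For your present variant, go straight to the EPR preparation with DEANO and the extra hour.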